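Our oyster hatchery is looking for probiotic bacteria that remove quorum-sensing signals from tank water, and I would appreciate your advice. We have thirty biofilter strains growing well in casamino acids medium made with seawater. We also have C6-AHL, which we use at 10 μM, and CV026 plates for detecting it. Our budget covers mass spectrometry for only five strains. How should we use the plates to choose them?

Your shortlist will depend most on getting the cells out of their medium before adding the signal. Seawater casamino acids medium can suppress the purple halo unaided, which would give you thirty apparent winners and no basis for choosing.

Begin by establishing that AHL survives a day at 30°C in phosphate-buffered saline (PBS), as judged by a strong halo. Then grow the strains as you do now. Harvest 0.5 mL of each at 7,000 × g for 5 minutes, wash away the medium, and resuspend in 0.5 mL of PBS with 10 μM C6-AHL. Shake overnight at 30°C, together with bacteria-free buffer with and without AHL. Make sure the pH ends below 7.5, and put equal supernatant volumes on CV026.

If the incubated AHL control is plainly purple, shortlist the strains with the smallest halos. Favor those whose activity disappears after 15 minutes at 100°C, since persistent loss may be adsorption. Send the incubated control for mass spectrometry too.

Keep the negative strains, because some may need more salt or rely on secreted enzymes that were washed away.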